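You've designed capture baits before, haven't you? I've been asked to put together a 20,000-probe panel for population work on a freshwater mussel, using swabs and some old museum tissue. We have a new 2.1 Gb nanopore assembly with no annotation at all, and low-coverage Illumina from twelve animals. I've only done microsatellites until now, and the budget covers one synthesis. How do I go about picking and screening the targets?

I'd target SNPs found in your twelve animals and spend most of the effort making sure the baits are single copy, since a few repetitive baits can swallow much of your sequencing. You don't need gene annotation for this.

- Check the assembly with BUSCO, purge duplicate haplotypes if needed, and remove contaminants with FCS-GX or BlobToolKit.
- Build a repeat library with RepeatModeler2, then run RepeatMasker. Public libraries will miss most mussel repeats. Long tandem arrays can escape both programs, so run Tandem Repeats Finder on a hard-masked copy and add its hits to the mask.
- Map the Illumina reads and keep unmasked regions with high mapping quality and pooled depth around 0.7 to 1.3 times the mode.
- Find SNPs with ANGSD, requiring the minor allele in at least two animals, and remove likely paralogs with ngsParalog.
- Design 80-base baits with about 35 to 55% GC, avoiding indels and long homopolymers. Three overlapping baits per locus suits degraded DNA and gives about 6,600 loci. Start with twice that many candidates.
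- BLAST every bait against the whole unmasked assembly, rejecting any with a second hit above roughly 80% identity over 40 bases. Also reject baits containing high-copy k-mers in the Illumina reads, which catches repeats the assembly collapsed.
- Thin the survivors to at least 50 to 100 kb apart.

Twelve animals will bias discovery toward common variants and their own rivers, so choose about a quarter of the loci without regard to known variation, or most of them if demographic history is the aim. Exon baits would be better for work across species, and you could locate exons by aligning another mussel's proteins with miniprot. Leave mitochondrial baits out, because they can swamp the nuclear targets.

Before ordering, have the vendor screen the design and shotgun sequence a few swab and museum libraries to measure their mussel DNA content. Then pilot the panel, capturing the two sample types separately, with museum libraries in pools of up to four at about 60 °C.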